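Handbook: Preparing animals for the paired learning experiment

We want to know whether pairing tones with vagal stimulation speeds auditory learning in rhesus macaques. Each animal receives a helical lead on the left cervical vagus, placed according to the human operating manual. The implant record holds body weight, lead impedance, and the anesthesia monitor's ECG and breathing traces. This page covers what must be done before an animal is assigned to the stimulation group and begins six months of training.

A learning effect can be attributed to the vagus only if you know what the lead encloses. The human manual assumes that the sympathetic trunk lies behind the carotid sheath. In rhesus macaques it usually accompanies the vagus and sometimes merges with it, so an intact epineurium may hold both nerves.

1. Free about 3 cm of vagus bluntly, using vessel loops, and trace the trunk under magnification along that whole length. The nerves can join partway, and a missing trunk suggests fusion.
2. Separate the trunk before cuffing. If it is merged, delicately open the common adventitia or epineurium, sparing the fascicles. This matters most, because later analysis cannot disentangle two nerves stimulated together.
3. Seat both contacts, then the anchor, with the trunk outside every coil. Look for roughly 2.4 ± 1 kΩ at 1 kHz, which establishes electrical contact only.
4. Test before closure, with spontaneous breathing under propofol, which preserves the respiratory response. Give biphasic pulses at 30 Hz and 100 µs per phase for 30 seconds, resting at least 30 seconds before and after. Slowing takes about 15 seconds to begin.
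5. Work upward from 0.2 mA, calculating 100 × (rate − baseline) / baseline. Require a repeatable respiratory fall exceeding 20%, usually at 0.8–1.2 mA. Heart rate barely drops, so do not add current to lower it.
6. If the heart accelerates, inspect for sympathetic tissue, reseat, and repeat, since capture may reverse the cardiac response.
7. From about two weeks, confirm function awake with 10-second trains and nasal capnography. Falling expired carbon dioxide at roughly 0.5–1 mA is more dependable than rate. Stop if the animal shows discomfort.

These expectations rest on limited evidence, so keep each animal's own response curve. When reporting learning effects, acknowledge that sympathetic fibers can also travel inside the vagus.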